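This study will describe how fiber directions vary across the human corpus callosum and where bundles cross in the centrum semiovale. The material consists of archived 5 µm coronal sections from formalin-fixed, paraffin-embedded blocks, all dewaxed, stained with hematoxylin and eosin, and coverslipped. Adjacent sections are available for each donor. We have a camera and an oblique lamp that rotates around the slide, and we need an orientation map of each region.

We will use computational scattered light imaging on the archived slides as they are. Preparation stage becomes a concern when gray matter orientations are wanted, because xylene dewaxing drops them into noise and staining only partly restores them. Such work calls for scanning sections still in paraffin. Both of our regions are white matter, which remains measurable after dewaxing and staining, so no recutting is needed.

1. We will outline both regions on brightfield images before viewing any orientation maps.
2. We will clean the outer glass and mark scratches and trapped dust for exclusion, since these create artifacts.
3. We will set the illumination to about 45° and choose an exposure on the stained tissue that avoids saturation at every angle.
4. We will image a full rotation in 15° steps, holding exposure constant across all 24 frames.
5. We will photograph a diffuser at the same angles, blur and normalize those images, and divide each tissue frame by its match to correct uneven lighting.
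6. We will search each pixel's angular intensity profile for peaks φ₁ and φ₂ roughly 180° apart. Each pair gives an in-plane orientation of (φ₁ + φ₂)/2, modulo 180°. Pixels with multiple pairs will be recorded as crossings, and those without a clear pair will remain unassigned.
7. We will check that orientations are locally coherent and recur in adjacent sections. At the callosal midline, they should run mainly from left to right.
8. We will summarize orientations relative to the midline and map the crossings for each donor. All slides share one preparation stage, so they can be compared directly.

Conclusions will be confined to the two outlined regions. Because the measurement cannot distinguish axons from other oriented structures, we will consult the stained images to identify features such as vessel walls.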